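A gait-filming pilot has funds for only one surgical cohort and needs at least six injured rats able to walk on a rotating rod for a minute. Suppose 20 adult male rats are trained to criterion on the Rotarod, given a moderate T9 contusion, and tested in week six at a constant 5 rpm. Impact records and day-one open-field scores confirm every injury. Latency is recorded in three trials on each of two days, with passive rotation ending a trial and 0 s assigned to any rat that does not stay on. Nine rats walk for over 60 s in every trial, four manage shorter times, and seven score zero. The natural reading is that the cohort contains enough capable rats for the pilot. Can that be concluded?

I need six injured rats that can walk on the rod for a minute, and I have nine apparent candidates. At least four of them would have to be misclassified for the count to fail.

Could some have escaped a real injury? A missed contusion would produce an excellent walker, but impact records and day-one open-field scores confirm every lesion. Substantial recovery by week six is plausible after a moderate thoracic contusion, and a recovered walker still meets the requirement.

Could they be staying on without walking? At 5 rpm, a minute is five full revolutions, or a little over a metre of surface on a rod around 7 cm across. A rat that simply gripped would be carried underneath within about six seconds, and passive rotation ends the trial. They therefore have to keep stepping. They may lean heavily on their forelimbs or place their hindpaws badly, but the pilot does not require normal gait, and such compensation is something the filming would describe.

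Could they have been lucky? Each passed six trials across two days. A rat with an even chance on each independent attempt would do that once in 64 times, so 20 such rats would yield about 0.3 qualifiers. Trials are not fully independent, but repeating the performance on a second day makes a fluke a poor explanation for four rats.

The seven zeros could mix inability with refusal, which would complicate a mean latency. They take nothing away from the nine, though, and any capable rat hidden among them would only raise my count. Another cohort might yield a different number, but the claim concerns this one.

So yes, on these results the cohort contains enough capable rats, with three to spare. I would go ahead and film the nine at the tested speed.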